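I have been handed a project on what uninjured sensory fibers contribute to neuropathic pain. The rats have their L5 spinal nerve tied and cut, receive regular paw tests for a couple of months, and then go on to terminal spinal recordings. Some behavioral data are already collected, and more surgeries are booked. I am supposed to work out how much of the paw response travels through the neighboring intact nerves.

Above all, I need to disconnect L5 again just before the recordings I intend to call spared. That means freeing the stump, cutting it and every bit of regrowth at the original injury, and confirming that sciatic stimulation no longer activates its root. L5 axons can grow around the suture, so trusting the first operation could credit their signals to intact neighbors.

Which dates are affected? I will divide the distance from the injury by 4 mm/day. For 90 mm, that is about 23 days, so I will treat three weeks onward as uncertain. Sciatic stimulation can reach L5 by two weeks. First-week paw tests should be safe.

Before cutting, I will inspect the ventral side of the ligature under the dissecting microscope. Young regrowth is translucent and only later turns white. A secure knot settles nothing.

I also need responses from before and after the cut. It can remove most spontaneous L5 firing, which might change dorsal horn excitability, so I cannot assign the whole difference to lost skin input.

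For conduction, I will record from centrally cut L5 dorsal root filaments, 30–50 µm thick, across most of the root while stimulating the sciatic nerve and probing the skin. This destroys the root, so it comes last, with separate rats to assess undisturbed regrowth. A responsive bundle only proves that at least one axon conducts, and changing myelination makes velocity a shaky guide to fiber type.

In upcoming surgeries, I can inject DiI into the paw just after transection, then seek labeled L5 ganglion neurons at my recording time point. Regrowth may depend on technique, so I want evidence from our own animals.

For behavior, I will keep to one L4 site, remembering that dermatomes overlap. Late thresholds get reported as possibly involving both populations. Whether regenerated fibers actually drive withdrawal or regain thermal sensitivity remains unsettled.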